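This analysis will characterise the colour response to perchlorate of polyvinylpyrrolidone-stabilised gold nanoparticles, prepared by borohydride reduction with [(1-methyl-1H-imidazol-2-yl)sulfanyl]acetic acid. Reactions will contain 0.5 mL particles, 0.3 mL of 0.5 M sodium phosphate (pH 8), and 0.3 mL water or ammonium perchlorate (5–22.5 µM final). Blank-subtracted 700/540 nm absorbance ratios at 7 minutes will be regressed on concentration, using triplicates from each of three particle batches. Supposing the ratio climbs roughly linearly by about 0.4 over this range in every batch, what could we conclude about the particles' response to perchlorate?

A rising 700/540 nm ratio indicates that the particles are aggregating, so the question is what in the added standard drives that aggregation. Each perchlorate ion arrives with one ammonium ion, and a cation could in principle screen or bind the carboxylate groups that help keep the particles apart.

The quantities argue strongly against screening. Diluting 0.3 mL of 0.5 M phosphate to 1.1 mL gives about 136 mM phosphate, which at pH 8 supplies roughly 260 mM sodium. The highest standard adds only 22.5 µM ammonium, less than one ten-thousandth of the cation already present. To compete, ammonium would have to bind the surface thousands of times more strongly than sodium does. It is monovalent, and neither a simple carboxylate nor polyvinylpyrrolidone offers an obvious site with that selectivity. Only about 5% is free ammonia, and the buffer prevents any meaningful pH change.

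The concentrated buffer could itself cause slow aggregation. However, it is identical in the water blank, and every reading is taken at 7 minutes, so it may sensitise the particles but cannot create a trend with concentration.

The supported conclusion is therefore that these particles give a concentration-dependent colour response to perchlorate, consistent with aggregation and reproducible across batches. It is approximately linear from 5 to 22.5 µM, with a slope of about 0.023 ratio units per µM under these conditions. Selectivity over other anions and performance in real samples remain separate questions.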